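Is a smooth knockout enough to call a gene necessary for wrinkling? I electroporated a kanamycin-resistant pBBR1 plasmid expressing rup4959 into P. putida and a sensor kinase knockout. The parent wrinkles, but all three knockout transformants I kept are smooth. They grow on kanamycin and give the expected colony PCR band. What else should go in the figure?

You first need evidence that those clones carry a working cyclase. Resistance and a PCR band can both survive a rearrangement that destroys its activity. Such plasmids have reportedly rearranged after electroporation but not after conjugation. That observation comes from a single lab, with no rate given, so extract yours and digest it beside the original.

Next, passage the knockout without kanamycin and verify by extraction that a sensitive isolate has lost the plasmid. Reintroduce the original by triparental mating. Mix the cured strain with an E. coli donor and a pRK600 helper, wash, and incubate on a filter on plain LB agar overnight at 30°C. Select on 100 µg/mL nitrofurantoin plus 25 µg/mL kanamycin. Run wild-type and empty-vector matings alongside.

Streak 50 or more exconjugants each and inspect them with a stereomicroscope after 48 hours at 30°C. Those counts belong in your figure. If they all wrinkle, the earlier plasmid was probably defective. If they stay smooth, the cause is likely chromosomal, and complementation will test whether it is the kinase.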